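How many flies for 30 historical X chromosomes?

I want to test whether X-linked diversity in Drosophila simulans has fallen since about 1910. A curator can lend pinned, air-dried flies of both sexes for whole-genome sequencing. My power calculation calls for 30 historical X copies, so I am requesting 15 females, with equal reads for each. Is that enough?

Best answer: Probably not, because some females will only support one allele call per site. Among such tiny dried flies, the larger sex appears to give most weak libraries, possibly because slower drying prolongs decay. Preservation seems to outweigh mass, and even a century-old 1 mg male can sequence well.

Use expected X copies = females × (2 − w) + males, where w is the female weak fraction, initially one third to one half. Your request gives about 22 to 25 copies before coverage gaps. Reaching 30 takes 18 to 20 females, plus a margin for missing sites. Males are an alternative, with perhaps a tenth weak, but each supplies one X at half depth.

Direct most reserve reads to females. Top up genomes short of 10× depth or 80% breadth while unique molecules last, then use the most frequent base for any still weak. Exclude singletons if they are unusually A/T-rich, since deamination inflates historical diversity.

Labs disagree on this sex pattern, so sequence both sexes shallowly from one collection and compare autosomal quality before fixing your numbers.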